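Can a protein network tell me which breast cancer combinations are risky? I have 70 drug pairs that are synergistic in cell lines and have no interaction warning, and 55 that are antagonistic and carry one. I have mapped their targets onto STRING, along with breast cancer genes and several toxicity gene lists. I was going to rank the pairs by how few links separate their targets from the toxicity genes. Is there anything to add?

That ranking may come out backwards. By raw shortest-path separation, synergistic pairs without warnings tend to sit nearer to both cancer and toxicity genes, so nearness does not indicate risk. Their targets may simply be more numerous or central, though that is untested.

Measure which genes the targets preferentially reach:

1. Keep STRING edges scoring above 400 and seed each pair's pooled targets.
2. Iterate p ← 0.5Wp + 0.5p₀ to convergence, where W is the normalized adjacency matrix and p₀ is uniform over the seeds.
3. Sort the non-seed probabilities and keep genes above the elbow, the point farthest from the line joining the curve's ends.
4. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.
5. Compare your groups' normalized enrichment scores with rank-sum tests, looking in both directions.

Expect higher disease enrichment in synergistic pairs, and higher general toxicity and liver injury enrichment in flagged ones. Cardiotoxicity and neurotoxicity can stay reversed, so check their overlap with your cancer genes. Your groups also confound synergy with safety.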